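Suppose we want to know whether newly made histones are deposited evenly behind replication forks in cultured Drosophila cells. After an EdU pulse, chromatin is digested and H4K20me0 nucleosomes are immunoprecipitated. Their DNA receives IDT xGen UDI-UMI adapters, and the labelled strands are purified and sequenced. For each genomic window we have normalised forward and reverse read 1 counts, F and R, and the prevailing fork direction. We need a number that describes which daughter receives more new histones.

Call the signals on the nascent forward and reverse strands A and B. DNA grows from 5′ to 3′, so a rightward fork makes the nascent forward strand continuously. Thus P = (A − B)/(A + B) is positive at rightward forks when histones favour the leading strand.

Next, connect molecules to reads. Generic Y-adapter geometry suggests A = F and B = R. For xGen UDI-UMI adapters, however, the complementary strand is reportedly sequenced, giving A = R and B = F. Substitution yields

P = (R − F)/(R + F).

This is the familiar score multiplied by −1. Omitting that factor preserves every magnitude while naming the wrong daughter. Applying it twice, once in a pipeline and once by hand, does the same.

The algebra is exact, but its premise is a manufacturer's statement relayed without a mechanism. Test that premise by processing material of known bias identically. For instance, H4K20me2 in mouse MCM2-2A cells must give positive P at rightward forks. Repeat the check after protocol changes, since counting read 2 or sequencing the parental strand also exchanges A and B.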